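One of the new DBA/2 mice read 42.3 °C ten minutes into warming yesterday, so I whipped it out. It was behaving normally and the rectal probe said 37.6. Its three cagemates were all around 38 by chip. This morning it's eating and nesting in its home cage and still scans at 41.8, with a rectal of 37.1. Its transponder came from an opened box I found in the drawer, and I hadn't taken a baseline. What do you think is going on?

The transponder is almost certainly reading high. It was 4.7 °C above the rectal probe on both occasions, which points to a fixed calibration error, and a mouse that was really at 41.8 wouldn't be eating and nesting. A chip sitting over brown fat can read a little warm, but not by that much. Taking the mouse out was sensible, and nothing here suggests it overheated.

The opened box may hold old stock, rejects or a different model, so check its label against your usual chips and reader settings. Then put a few of the leftovers in a stirred water bath at 37 and 40 °C with a reference thermometer and a trusted chip. If they're also high, retire the box. If they're within about 0.3 to 0.5 °C, you probably got a single dud.

I wouldn't just subtract 4.7, because you haven't checked the error at the temperatures where your stopping limit matters. Exclude that chip's readings and either replace it, if your protocol allows, or use the mouse as an unheated spare. Remove the old chip if you reimplant, as the reader could pick up either. A rectal probe is the fallback, though the handling raises temperature.

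Before the next session, take paired chip and rectal baselines on every mouse, starting with any others implanted from that box.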